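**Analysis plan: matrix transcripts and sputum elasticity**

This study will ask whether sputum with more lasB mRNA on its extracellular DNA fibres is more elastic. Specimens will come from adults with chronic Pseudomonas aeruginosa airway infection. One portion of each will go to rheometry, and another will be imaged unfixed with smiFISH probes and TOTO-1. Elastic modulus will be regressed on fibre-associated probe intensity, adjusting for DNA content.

Imaging portions will be partly digested before hybridisation, because native fibres shield their RNA and would feed false zeros into the regression. We will titrate RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C, avoiding stronger treatments that can dissolve sputum. The lowest dose clearly labelling continuous fibres will then be applied, from one batch, to every imaging portion and negative control. Rheometry portions will stay undigested. Experience in sputum is limited, so we will verify fibre survival in each specimen and interpret intensity as accessible RNA.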